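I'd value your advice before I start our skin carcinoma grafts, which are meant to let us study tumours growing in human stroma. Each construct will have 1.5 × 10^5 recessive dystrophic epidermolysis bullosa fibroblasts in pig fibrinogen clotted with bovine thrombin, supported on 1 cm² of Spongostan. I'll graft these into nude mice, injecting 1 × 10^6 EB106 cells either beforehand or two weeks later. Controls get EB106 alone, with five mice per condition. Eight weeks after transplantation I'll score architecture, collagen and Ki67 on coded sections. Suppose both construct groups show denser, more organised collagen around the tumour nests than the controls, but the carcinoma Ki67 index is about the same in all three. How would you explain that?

Collagen organisation and Ki67 measure different things. Fibroblasts deposit and align matrix, whereas Ki67 reports the fraction of carcinoma cells in cycle. Recessive dystrophic epidermolysis bullosa fibroblasts lack functional collagen VII but still make fibrillar collagen, and they tend towards a contractile, TGF-β-driven fibrotic state. An established carcinoma line can meanwhile cycle at much the same rate in different surroundings.

One concern is that mouse fibroblasts could replace the human ones, as commonly happens in patient tumour xenografts. Those grafts, however, carry stroma within tissue fragments that undergo ischaemia, expansion and often repeated passage. Fibrin grafting was developed for cultured skin cells and relies on their ability to populate and remodel a vascularising clot, which these fibroblasts can do. Human fibroblasts can persist for months in such grafts. Host cells will certainly enter, but overturning the interpretation would require early, nearly complete replacement, and a mixed stroma is likelier at eight weeks.

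A second concern is that the controls lack the scaffold and its implantation wound as well as the fibroblasts. Spongostan is gelatin, so remnants can take up collagen stains, although it should be largely resorbed by then and would not resemble aligned fibres around nests. Host repair could add real collagen, but this would be expected mainly around the implant, making it a less complete explanation for organisation around individual nests.

The likeliest explanation is that the constructs establish a fibrotic, fibroblast-driven stroma with either order of delivery, changing tumour architecture without appreciably changing the cycling fraction. Similar Ki67 does not exclude effects on tumour take, survival or invasion. Human-specific vimentin staining of keratin-negative stromal cells would confirm the human contribution. Attributing the collagen specifically to the added cells would need a cell-free construct, and attributing it to their disease would need normal human fibroblasts for comparison.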